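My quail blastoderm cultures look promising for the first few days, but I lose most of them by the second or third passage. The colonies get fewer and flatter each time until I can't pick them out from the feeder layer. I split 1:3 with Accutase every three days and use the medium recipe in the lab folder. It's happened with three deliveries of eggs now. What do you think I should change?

I'd change the passaging first. Early avian cells often tolerate dissociation poorly, and a fixed 1:3 split can dilute them faster than they grow. Pick compact colonies by hand, break them into clumps of roughly 20 to 50 cells, and replate at 1:1 or 1:2. Passage when they're well grown but still compact. If you need Accutase, stop when the edges lift and try 10 µM Y-27632 for the first 24 hours.

The medium is a close second, because flattening suggests differentiation, and a few good days can happen even in conditions that won't support self-renewal. Check whether the folder recipe was ever shown to maintain quail cells, as chicken conditions may not transfer. Use fresh growth factors, feed daily, and check the LIF source, since mammalian LIF may act weakly on avian cells. Feeders come third, so use a proven batch plated a day or two beforehand. If you use primary mouse embryonic fibroblasts and FGF2 with WNT inhibitors, try STO feeders alongside. Chicken cells differentiate less on STO in that medium, though they still last only several passages, and quail may differ.

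To separate these, divide one pooled culture between your usual split, clump passaging, and clump passaging with fresh medium and feeders. Leave one well unsplit. Count colonies at one and three days. Loss by the first day points to dissociation, while flattening everywhere, including the unsplit well, points to medium or feeders.

If everything still fades, try a published avian formulation with chicken LIF, running chicken blastoderms alongside as a control.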